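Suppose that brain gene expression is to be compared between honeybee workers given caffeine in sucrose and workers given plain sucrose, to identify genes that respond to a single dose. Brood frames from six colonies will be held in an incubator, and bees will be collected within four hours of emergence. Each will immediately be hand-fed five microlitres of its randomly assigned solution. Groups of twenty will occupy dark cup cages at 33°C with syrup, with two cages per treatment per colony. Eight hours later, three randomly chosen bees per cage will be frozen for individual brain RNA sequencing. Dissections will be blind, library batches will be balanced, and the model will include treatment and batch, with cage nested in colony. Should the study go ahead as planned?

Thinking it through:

Bees share food mouth to mouth, so caffeine could pass between workers after dosing. With cages assigned to a single treatment, however, it cannot reach the controls. Sharing would only redistribute some of the dose among treated bees, and hand-feeding gives each the same starting amount. Caffeine might alter later syrup intake or activity, but those changes would be part of the response to the dose.

Age deserves a look, because brain expression changes quickly during the first day of adult life. Our bees will be about eight to twelve hours old when frozen, and random assignment spreads that four-hour range across both treatments. Maturation therefore adds some noise without favouring either group. Handling, darkness and temperature are likewise shared. The results will describe very young workers, which is a legitimate population for the question.

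Sampling at eight hours could miss the earliest transient transcripts. Still, caffeine taken by mouth reaches the bee brain, and downstream transcription unfolds over hours, so this is a reasonable point at which to find responsive genes. Our aim does not require a complete time course.

Cage mates are not independent, so we should count the replication carefully. Six colonies, two treatments and two cages give 24 cages and 72 brains, with twelve cages per treatment. Every colony receives both solutions, so baseline colony differences cancel from the comparison. The nested cage term accounts for shared surroundings, leaving about seventeen degrees of freedom at cage level before batch is fitted. That is reasonable for moderate, consistent changes, and balanced libraries and blind dissection keep processing from masquerading as treatment.

None of these concerns amounts to a flaw, and I am fairly confident that the comparison will give an interpretable picture of the response to one dose. The study should go ahead as planned.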